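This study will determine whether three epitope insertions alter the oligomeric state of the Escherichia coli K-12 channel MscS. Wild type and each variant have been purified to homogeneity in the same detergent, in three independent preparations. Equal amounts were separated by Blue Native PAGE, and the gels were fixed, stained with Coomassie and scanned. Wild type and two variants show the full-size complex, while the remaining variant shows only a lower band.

A missing complex would call for two antibodies and an independent functional assay if detection relied on immunoblotting, where altered or buried epitopes can hide an assembled channel. These gels contain directly stained, purified protein, so that concern does not apply and the bands will be read as usual. We will subtract background, measure each band within the linear range, and report the full-size share of lane signal for every preparation. Reproducible replacement of the large band by a smaller one will be reported as impaired oligomer formation or stability under these detergent conditions.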